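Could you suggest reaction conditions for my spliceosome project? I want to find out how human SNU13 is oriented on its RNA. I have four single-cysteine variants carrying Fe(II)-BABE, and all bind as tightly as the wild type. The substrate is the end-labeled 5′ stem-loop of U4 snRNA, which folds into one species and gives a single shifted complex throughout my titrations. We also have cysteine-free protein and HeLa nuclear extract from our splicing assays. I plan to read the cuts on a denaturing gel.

Most people would start by mixing purified protein and RNA in buffer, and that is the right choice for you. Nuclear extract can help when a loosely specific protein scatters cuts along a mostly unfolded pre-mRNA, probably because extract proteins occupy the many weak sites. Your substrate is a compact stem-loop with one defined site, as the single complex supports. Extract would only add scavengers and proteins that might compete for that site.

1. Fold the RNA as you did for the binding assays, using HEPES buffer with KCl and MgCl₂. Keep glycerol carryover low.
2. Add just enough of each conjugate to saturate the RNA, let it bind, and chill the tubes. Treat mock-conjugated cysteine-free protein identically.
3. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave for 10 minutes on ice.
4. Quench, recover the RNA and run your gel.
5. Normalize to unchanging bands and divide by the control intensities. Score ratios of 2 or more as strong, and repeat those between 1.2 and 2 before trusting them.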